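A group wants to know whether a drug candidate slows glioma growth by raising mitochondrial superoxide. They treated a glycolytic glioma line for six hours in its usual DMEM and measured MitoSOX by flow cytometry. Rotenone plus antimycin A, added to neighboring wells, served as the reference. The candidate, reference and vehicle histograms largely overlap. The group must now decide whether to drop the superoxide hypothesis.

**1. How do such histograms arise, and can these settle the decision?**

MitoSOX accumulates in mitochondria and fluoresces after oxidation, so brightness reflects superoxide that reaches the dye before the cell clears it. Glycolytic cells supplied with glucose may show almost no increase after hours of respiratory inhibition, even at high doses. Glucose-derived ATP and NADPH are the suspected explanation. With a flat reference, the group has not shown that it could detect a rise, so it cannot decide yet.

**2. How should they obtain a usable reference?**

They should combine the inhibitors with glucose withdrawal, which can give a strong shift that neither achieves separately.

After growing cells as usual, they rinse twice with warm PBS. They then add glucose-free DMEM with normal glutamine and cystine, 0.5 µM rotenone and 100 µM antimycin A, also trying 1–10 µM antimycin to find the lowest effective dose. Dialyzed serum avoids the approximately 0.5 mM glucose from 10% ordinary serum. After 4–6 hours, they stain with 5 µM MitoSOX for 30 minutes, wash, and analyze without delay. The staining buffer should preferably lack glucose, unlike standard HBSS, and non-mitochondrial staining calls for less dye.

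A compatible viability dye lets them choose the briefest exposure that clearly moves the live-cell median. SLC7A11-high cells may need under four hours, because starvation can kill them by disulfidptosis.

**3. What must they check before judging the candidate?**

Evidence for the glucose effect is sparse and inconsistent across labs, so they should test vehicle and inhibitors in both media. Suppression by SOD2 overexpression would confirm that the signal is superoxide, which cell death cannot do. Once the reference works, they can rerun the candidate against vehicle in matching medium. A flat result then counts against a detectable rise under those conditions.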